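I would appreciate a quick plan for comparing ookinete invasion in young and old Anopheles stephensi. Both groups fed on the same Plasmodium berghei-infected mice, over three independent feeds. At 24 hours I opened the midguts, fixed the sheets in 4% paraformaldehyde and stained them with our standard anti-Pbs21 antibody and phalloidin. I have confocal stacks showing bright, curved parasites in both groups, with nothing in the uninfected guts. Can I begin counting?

Go ahead and count the stacks you have. Fixed sheets can be misleading in Plasmodium falciparum work with the Pfs25 antibody 32F71, which seems unable to detect ookinetes after paraformaldehyde. You are detecting Pbs21 on a rodent parasite with a different antibody, for which fixed sheets are routine. Your bright parasites also show directly that binding has survived the preparation.

Code the files so that the scorer does not know the age group. Set rules for parasite shape and signal before starting, and apply them to every stack. Follow each ookinete through the optical slices so that it is counted once, and use the phalloidin outline to classify it as luminal, within the epithelium or basal. Record torn or incomplete sheets, and exclude them by the same rule in both groups.

Treat each mosquito as one observation and retain the zeros. Compare the ages with a model suited to overdispersed counts, such as a negative binomial model, accounting for feed. You do not need to replace the sheets with sections or unfixed guts.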